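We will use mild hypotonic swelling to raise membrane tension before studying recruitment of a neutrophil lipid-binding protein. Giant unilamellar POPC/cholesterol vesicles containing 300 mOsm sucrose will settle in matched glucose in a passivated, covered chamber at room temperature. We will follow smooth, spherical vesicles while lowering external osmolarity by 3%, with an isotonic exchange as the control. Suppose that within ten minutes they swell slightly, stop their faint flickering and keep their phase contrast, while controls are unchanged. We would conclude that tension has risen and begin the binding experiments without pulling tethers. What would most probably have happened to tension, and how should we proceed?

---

A 3% dilution gives a difference of about 9 mOsm, which water will nearly cancel by increasing vesicle volume about 3%. For a sphere, that means 1% in radius and 2% in apparent area. Vesicles that were already round and only faintly flickering have little spare area, so this should flatten their undulations and begin stretching the bilayer.

Could hidden reservoirs absorb the swelling? Buds and tubes could, but smooth vesicles were selected, and a reservoir still holding tension low would let the flickering continue. Could they have ruptured and relaxed? With a stretching modulus of a few hundred mN/m, the strain could produce several mN/m, enough for an occasional transient pore. Retained contrast doesn't exclude a brief leak, but it argues against extensive sugar exchange, and a vesicle that had relaxed to its starting state should flicker again.

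I also wonder whether the tension will last. Both sugars cross this bilayer slowly at room temperature, and glucose enters faster than sucrose leaves, which would tend to sustain swelling. The cover limits evaporation, passivation limits tension from adhesion, and the unchanged isotonic controls argue against an effect of the exchange itself.

None of these alternatives explains the observations as well as ordinary osmotic tensioning. Its size will vary with each vesicle's initial excess area, but asking whether recruitment changes with increased tension doesn't require an absolute value.

I am confident that tension has risen in the vesicles followed. I would start the binding experiments as planned, comparing swollen vesicles with isotonic controls, without pulling tethers.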